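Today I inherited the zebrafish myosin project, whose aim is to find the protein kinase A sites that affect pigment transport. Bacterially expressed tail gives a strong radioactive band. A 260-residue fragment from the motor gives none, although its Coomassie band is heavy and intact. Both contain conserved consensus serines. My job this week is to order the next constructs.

The natural first move is to mutate the tail and forget the motor. But an intact band says little about folding, and a blank bacterial fragment can contain a shorter piece that labels well. I'll order roughly 120-residue pieces centered on the motor serines, cutting into the domain at loops, and repeat the assay. Only if short, soluble versions also fail will I provisionally shelve that region. If one labels reproducibly and only with active kinase, its conserved serines rank alongside the tail's, and I'll seek confirmation in native myosin, where they might be buried.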